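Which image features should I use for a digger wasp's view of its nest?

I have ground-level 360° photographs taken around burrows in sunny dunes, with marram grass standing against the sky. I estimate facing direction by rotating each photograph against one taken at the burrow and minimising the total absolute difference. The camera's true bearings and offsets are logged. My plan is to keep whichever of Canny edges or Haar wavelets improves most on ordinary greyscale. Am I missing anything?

Black out the sky in both photographs before you judge either feature. Pick a threshold from the greyscale histogram, make sure it leaves sunlit sand alone, and set only the sky to zero. Check that this really lessens the contrast along the skyline, especially where bare dunes form it.

Ordinary greyscale is easy to beat here, probably because bright sky makes it line up nearby grass silhouettes, which move most between camera positions. Both your candidates discard uniform sky for free. Given the same help, pixels can rise from around last to match edges and pass wavelets at 1°/px. Report both pixel versions, and call a feature better only if it beats the masked one.

Compare them at 0.5, 1, 2 and 4°/px, using the offset at which 10% of locations miss by more than 22.5°. Wavelets are likeliest to win at 0.5°/px, because they benefit from fine, distant texture. That pattern comes mainly from simulated vegetation, so check it in your dunes, including tilted and partly blocked views.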